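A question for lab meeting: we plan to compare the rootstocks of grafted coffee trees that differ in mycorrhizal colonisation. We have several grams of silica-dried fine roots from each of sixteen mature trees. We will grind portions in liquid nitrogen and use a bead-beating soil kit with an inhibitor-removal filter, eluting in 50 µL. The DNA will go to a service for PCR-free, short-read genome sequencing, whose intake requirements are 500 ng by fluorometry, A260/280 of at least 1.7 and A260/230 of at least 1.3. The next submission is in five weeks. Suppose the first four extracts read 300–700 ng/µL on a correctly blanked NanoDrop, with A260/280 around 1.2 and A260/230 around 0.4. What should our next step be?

Start with what those readings would imply. At 300 to 700 ng/µL in 50 µL, you would have 15 to 35 micrograms of DNA, a remarkable yield from a small portion of dried woody root. Yet clean DNA gives an A260/280 near 1.8, and yours is 1.2, with absorbance at 230 nm two and a half times that at 260. Much of the signal probably comes from something else, so we do not know the DNA concentration.

The blank was correct, so we can set that aside. Ratios become erratic near the detection limit, but these absorbances are high. RNA would inflate the concentration without lowering A260/280. Guanidine carryover could explain the poor A260/230, but is a weaker explanation for both ratios together.

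Now think about the tissue. Mature coffee roots are rich in phenolics, which oxidise during drying and grinding, absorb across these wavelengths and can bind DNA. A soil kit's filter has limited capacity, and DNA complexed with phenolics may be discarded along with them. My expectation is therefore a little DNA in a lot of contaminant. Fungal DNA from the mycorrhizae would not explain this, since it absorbs like any other DNA.

Could you simply clean the eluates? That is attractive when DNA is plentiful, but cleanup loses material and may not remove bound phenolics. Dilution will not fix the ratios, and there is no amplification to rescue a low yield. Meanwhile, you have grams of root and five weeks, so changing the extraction is affordable.

I would stop using the kit and re-extract the same four samples this week from more tissue, washing the powder with sorbitol buffer before a high-salt CTAB extraction containing PVP and a reducing agent, followed by chloroform separation, RNase treatment and precipitation. The aim is to remove phenolics before they bind the DNA. As the one check, measure old and new extracts by fluorometry alongside their ratios, and process the other twelve once the new ones meet all three requirements. I am very confident that the NanoDrop overstates your DNA, and moderately confident that this method will pass on the first attempt.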